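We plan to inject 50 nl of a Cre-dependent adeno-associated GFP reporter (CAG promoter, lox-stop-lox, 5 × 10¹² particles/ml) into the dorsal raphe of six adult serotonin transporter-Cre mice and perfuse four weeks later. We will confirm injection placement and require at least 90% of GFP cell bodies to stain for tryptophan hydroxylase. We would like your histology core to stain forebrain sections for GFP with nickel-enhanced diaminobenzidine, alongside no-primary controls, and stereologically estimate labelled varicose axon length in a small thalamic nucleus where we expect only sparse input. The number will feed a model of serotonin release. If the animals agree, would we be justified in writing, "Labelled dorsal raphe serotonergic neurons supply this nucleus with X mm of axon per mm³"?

The claim requires that the axons counted in the thalamus belong to serotonergic raphe neurons. Placement checks locate the injection, and four weeks should allow GFP to fill long axons. The virus will also enter non-serotonergic neurons, however, where only the stop cassette keeps it silent. This injection delivers 2.5 × 10⁸ particles with a strong promoter, so occasional read-through, or cassette loss during vector production, could yield GFP without Cre.

The tryptophan hydroxylase criterion would catch gross leakage, but it samples cell bodies, whereas the result is axon length in one target. Suppose 950 serotonergic cells each contributed 0.1 mm to this sparsely supplied nucleus, and 50 other cells each contributed 2 mm. Specificity would be 95%, yet half the measured axon would be non-serotonergic. That is a plausible risk because the neighbouring periaqueductal grey and tegmentum project to the thalamus. Weakly expressing cells might also escape the cell body count while nickel enhancement reveals their fibres.

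Nothing later in the procedure removes those fibres. Varicosities are not specific to serotonergic axons, and no-primary controls would be clean because the unwanted signal is real GFP. Six animals could agree simply because they share the same vector and anatomy. The model would then assign serotonin release to axons that make none.

I would therefore not accept the sentence on this design alone, and request two additions. Inject Cre-negative littermates with the same lot and dose, and carry them through identical staining and stereology. Also co-stain adjacent thalamic sections from the Cre-positive mice for GFP and serotonin transporter. If Cre-independent length is negligible relative to X and the GFP fibres are overwhelmingly transporter-positive, the sentence is justified.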